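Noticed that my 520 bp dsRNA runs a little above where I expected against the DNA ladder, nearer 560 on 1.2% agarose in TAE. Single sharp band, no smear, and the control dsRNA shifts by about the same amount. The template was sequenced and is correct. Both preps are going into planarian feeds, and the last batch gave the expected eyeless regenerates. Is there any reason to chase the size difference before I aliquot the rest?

No, go ahead and aliquot. Double-stranded RNA usually runs a little slower than DNA of the same length on agarose, because it forms a different helix, so a DNA ladder tends to overestimate its size. An apparent 560 for a 520 bp product is well within what I'd expect. The control shifting by the same amount supports that, and you also have a verified template, a sharp band and the right phenotype from the last batch. I wouldn't spend time or money on a dsRNA ladder or a denaturing gel.

Make single-feed aliquots in RNase-free tubes, with the knockdown and control preps at the same concentration so that both groups get the same dose and the same dilution of liver. They will keep for months at -20 °C, and -80 °C is better for anything you plan to hold longer. Thaw them on ice and mix them into the food shortly before feeding.

If the concentration came from a NanoDrop, bear in mind that leftover nucleotides can inflate the reading. Comparing band brightness with the last batch on the gel is a useful check that you're feeding a similar amount, and it matters more to the phenotype than the apparent size does.

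Save the gel image with a note that this construct runs at about 560 against your ladder, and keep one aliquot back as a reference. You can then run it beside future preps for a direct comparison of size and yield.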